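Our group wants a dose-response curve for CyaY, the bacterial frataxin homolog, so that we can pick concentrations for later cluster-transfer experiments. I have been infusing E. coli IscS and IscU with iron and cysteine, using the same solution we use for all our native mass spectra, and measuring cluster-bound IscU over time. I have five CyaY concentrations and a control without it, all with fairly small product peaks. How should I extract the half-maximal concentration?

First get your control assembling well in 200 mM ammonium formate, pH 8.0. If your everyday solution is ammonium acetate, IscS was already inhibited before CyaY arrived, which leaves little signal to titrate and may distort the midpoint.

Deoxygenate the formate and exchange all three proteins into it below 2 ppm oxygen. To 10 µM zinc-depleted IscU, add 20 µM ferrous ammonium sulfate, 50 µM L-cysteine, 2 mM DTT and your CyaY. Trigger assembly with 0.2 µM IscS, and resist using more, as sulfur adducts will accumulate.

Some inhibition persists in formate. Measure it by comparing initial anaerobic slopes at 456 nm with those in 50 mM Tris, 150 mM NaCl, pH 8.0. Include the CyaY series, since its effect cannot be assumed to match across buffers.

Now infuse new mixtures promptly, noting dead times, for 25–30 minutes each. Check the cluster-bound fraction against your absorbance traces. Divide each initial rate by the control rate, fit against CyaY concentration and report the midpoint as specific to formate.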